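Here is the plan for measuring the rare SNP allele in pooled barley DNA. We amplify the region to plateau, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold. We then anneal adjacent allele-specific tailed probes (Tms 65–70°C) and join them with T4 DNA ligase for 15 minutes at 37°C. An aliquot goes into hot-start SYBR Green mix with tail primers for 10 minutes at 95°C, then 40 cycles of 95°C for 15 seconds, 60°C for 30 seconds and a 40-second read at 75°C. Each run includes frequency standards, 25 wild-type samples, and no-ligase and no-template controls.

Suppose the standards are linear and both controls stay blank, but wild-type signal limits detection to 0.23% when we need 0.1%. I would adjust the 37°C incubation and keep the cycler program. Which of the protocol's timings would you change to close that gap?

Blank no-ligase and no-template controls mean that the wild-type signal depends on ligation. That argues against primer dimers, amplification of unjoined probes and stray product in the qPCR reagents. Once a probe has been joined on the wrong allele, it makes the same amplicon as one joined on the right allele, so changing the annealing time or the 75°C read cannot separate them. Fewer cycles would only hide late curves.

The ligation is where time can affect discrimination. T4 ligase seals matched nicks quickly, and with ample enzyme I would expect most to be finished within the first few minutes. Mismatched nicks are sealed more slowly, but with Tms of 65 to 70°C those probes stay bound at 37°C, and they have about a thousand times more template at your target frequency. Much of your 15 minutes therefore probably adds background after the true signal has levelled off.

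You need a 2.3-fold improvement, or about 1.2 cycles of extra separation. If misligation accumulates steadily and its scatter shrinks with its mean, five minutes would bring the limit to roughly 0.08%. Going much shorter eventually stops helping, because correct product starts to fall too and handling differences become a larger part of the incubation.

The other plausible source is polymerase error in the first PCR, which would create a little of the rare allele in wild-type samples. Your controls cannot exclude that, and it would set a floor that shorter ligation cannot lower. However, only one particular substitution at one base counts, so I think misligation is the likelier main contributor. I am fairly confident of the direction of the improvement, though less sure of its size.

I would do as you propose, keeping the cycler program and shortening the 37°C incubation to about five minutes. Stop all the ligations promptly with heat, since T4 ligase keeps working on the bench. On the first run, compare two, five and fifteen minutes using your wild-type samples and a 0.1% standard, and keep the time that separates them most cleanly.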